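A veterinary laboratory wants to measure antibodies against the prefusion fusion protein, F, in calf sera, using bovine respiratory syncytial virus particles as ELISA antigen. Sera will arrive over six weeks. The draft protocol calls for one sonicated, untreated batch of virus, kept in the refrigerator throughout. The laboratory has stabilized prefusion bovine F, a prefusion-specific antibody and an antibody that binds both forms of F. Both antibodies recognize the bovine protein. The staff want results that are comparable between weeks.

**Question 1. Will untreated virus supply the intended antigen for six weeks?**

The staff should not count on it. F refolds spontaneously and irreversibly, so leaving out inactivation does not keep it native. On human strain A2, prefusion F can be scarce after sonication and almost gone after three refrigerated days. Calves with plenty of prefusion-specific antibody could therefore appear to have little. This guidance rests on limited evidence from one human strain in Vero cells, so the bovine virus needs its own time course.

**Question 2. How can they measure what a batch contains?**

They should run a sandwich ELISA with a capture antibody that blocks neither detector, titrating virus beside the stabilized standard. For each detector, they choose an absorbance in the linear range and calculate:

Concentration = standard concentration at that absorbance × sample dilution factor at that absorbance.

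The prefusion-specific concentration divided by the total F concentration is the relative prefusion level. If only the prefusion signal falls, and the standard is still detected, conformation has been lost. If both fall, they should suspect overfixation, lost antigen or failed capture.

**Question 3. What should replace the draft protocol?**

They should choose the harvest time by that ratio, starting around 60 hours after infection, then scrape and clarify cold without sonicating. They measure immediately, and any unfixed virus is used that day.

For six weeks of testing, they must fix it fresh, because fixation cannot undo refolding. They test a formaldehyde series for 12–24 hours at room temperature, with an untreated control, recording whether percentages mean formaldehyde or formalin. For A2, roughly 0.016–0.18% is the guide. Too little permits decay, and too much destroys binding by both detectors. They pick the middle of their own range with a high ratio and retained total F, dialyze into 550 mM sodium chloride and store at −80 °C. Finally, they verify inactivation separately and compare fresh, aged and fixed aliquots across the six weeks.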